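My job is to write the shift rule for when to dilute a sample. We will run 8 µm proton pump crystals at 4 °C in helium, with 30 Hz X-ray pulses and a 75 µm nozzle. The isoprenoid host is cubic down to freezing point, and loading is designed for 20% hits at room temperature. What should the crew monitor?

Solidified lipid is the obvious concern, but 4 °C lies within this host's cubic range. What catches my eye is a loading chosen at one temperature for a material extruded at another. When flow changes, so can the quantity in the beam, and a success percentage may fall even as successes multiply.

Here that percentage is indexed patterns per hit. A crew expecting 90% might see 70%, dilute, and lower our output.

My note will explain that cold cubic phase, probably being stiffer, can run wide and bunch up under the pulses instead of breaking away. The longer path may roughly double hits and give more indexed frames despite the likely overlaps. The crew should therefore track indexed frames per collected frame, and inspect failed hits for multiple lattices. If those dominate, they should try multi-lattice indexing first. Dilution becomes worth considering above about 63% hits, where single-crystal yield is predicted to start falling.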